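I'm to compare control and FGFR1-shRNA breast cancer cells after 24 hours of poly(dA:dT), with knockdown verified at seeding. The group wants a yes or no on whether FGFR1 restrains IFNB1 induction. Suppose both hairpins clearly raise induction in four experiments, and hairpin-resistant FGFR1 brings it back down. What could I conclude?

I'd be verifying depletion before a treatment and relying on it afterwards. If a treatment undoes a perturbation, the groups grow alike and a real effect can vanish. Poly(dA:dT) can bring a silenced transcript back within a day, and it may well do so here.

But which way would that push me? Returning FGFR1 would make the knockdown cells more like the controls, shrinking the gap. That could spoil a negative answer or an estimate of size. I'd have a positive answer, tied to FGFR1 by the rescue, and nobody wants the size.

So I'll run the comparison as planned. Given that result, I'll report that FGFR1 restrains IFNB1 induction in these cells, whatever its level at harvest.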